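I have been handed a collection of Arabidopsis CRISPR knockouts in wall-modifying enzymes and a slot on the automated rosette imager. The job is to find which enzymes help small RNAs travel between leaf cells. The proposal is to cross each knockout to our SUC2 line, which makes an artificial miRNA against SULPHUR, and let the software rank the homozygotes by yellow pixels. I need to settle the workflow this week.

A camera can only report the route my reporter tests. RNA made in companion cells enters sieve elements, mostly through primary plasmodesmata, and unloads in young leaves. A knockout short of secondary plasmodesmata could therefore keep its halos and rank as unremarkable.

My main decision is to use ATML1. Epidermis and mesophyll are joined by secondary plasmodesmata, and the epidermis holds little chlorophyll, so yellow pixels will require a crossing.

1. I will compare single-locus lines and choose a fertile one with clearly pale blades and green veins.
2. I will express tagged P19 from the mesophyll CA1 promoter. It should reduce bleaching by trapping incoming duplexes, while binding-defective P19 should not.
3. After crossing in the knockouts, I will compare chlorotic area divided by rosette area with the parent's value. I expect only partial regreening, since enzymes are redundant and severe defects are lethal.
4. I will measure the miRNA. Unchanged abundance is simplest, but before dropping a knockout with less, I will calculate its mesophyll/epidermis ratio. A value below the parent's suggests poor movement. A hemizygous reporter will show what lower dose alone does.
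5. I will require unchanged AGO1 loading. Ideally, SULPHUR mRNA will remain parental in isolated epidermis and rise in whole leaves.
6. I will immunoprecipitate mesophyll P19 and normalise the captured miRNA to miR159 to test physical arrival.
7. I will follow carboxyfluorescein from the upper to the lower leaf surface, since hits may affect general trafficking. I will also count plasmodesmata between layers, because counts within a layer mix primary and secondary channels.

Normal grafts or root movement will not eliminate a knockout, as defects can be confined to one interface. The evidence that ATML1 is more sensitive is still thin, so I will cross my best hits into SUC2 and check.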